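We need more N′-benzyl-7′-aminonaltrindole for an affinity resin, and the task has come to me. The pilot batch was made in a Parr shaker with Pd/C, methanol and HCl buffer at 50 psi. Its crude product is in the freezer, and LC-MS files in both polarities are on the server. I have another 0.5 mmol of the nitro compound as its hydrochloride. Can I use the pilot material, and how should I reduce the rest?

The acid deserves my attention first. I would ordinarily worry about opening the ether bridge, but hydrogenation in HCl can also put chlorine on a phenolic morphinan, however unlikely that seems over palladium. This rests on a qualitative observation with one substrate, so I must find the level, if any, in our own sample.

My target's [M+H]⁺ is 520.26. Exchanging one hydrogen for chlorine gives 520.26 + 33.96 = 554.22. I will plot that ion alongside 556.22 and look for matching peaks, the heavier about a third as strong, normally eluting away from the target. I will use the positive file, because chloride adhering to good product gives 554/556 in the negative one. Afterward I will check 550.23 for precursor, 536.25 for hydroxylamine and 522.28 for over-reduction.

Any chlorinated amine has to come out, or it could end up bound to the resin too. Once it is isolated, I can examine its proton NMR spectrum near 6.6–6.7 ppm. Chlorine at C-1 or C-2, the probable sites, should leave a singlet worth one proton. The integral decides it, since the parent's two protons may already overlap.

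For the remaining precursor, I will liberate the free base so that the salt brings no chloride along. I could then keep the shaker and Pd/C and simply use acetic acid instead of HCl.

Raney nickel is the quicker, cheaper option. For that I would dissolve my 0.5 mmol in about 10 mL of ethanol, add the wet catalyst portionwise, and add about 4 mmol of hydrazine dropwise. It needs vigorous stirring under nitrogen at room temperature, with an outlet for gas, for roughly an hour as the yellow fades. I would filter through Celite and rinse with ethanol, methanol and hot methanol, never letting the pyrophoric cake dry. Either way, I will repeat the LC-MS before coupling.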